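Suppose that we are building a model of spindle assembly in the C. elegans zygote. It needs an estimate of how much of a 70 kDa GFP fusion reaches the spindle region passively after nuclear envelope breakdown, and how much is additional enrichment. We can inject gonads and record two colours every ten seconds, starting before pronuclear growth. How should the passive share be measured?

Splitting a signal this way requires a stand-in for the background process. Any activity in the stand-in gets booked as background, at the expense of the effect. An extreme example is a mouse allele prepared for later deletion of Atf4. The preparation itself disables the gene, so deletion appears to have no consequence.

Our stand-in would conventionally be dextran of matching mass. Yet dextran becomes enriched in this region after breakdown, an unexplained behaviour whose timing scarcely depends on size. The model would credit too much to passive entry, and might omit a real recruitment step.

Chemistry must therefore be chosen ahead of mass. Start with polyethylene glycol (PEG), which shows no such enrichment. Since it is bulkier than folded protein, 20–40 kDa is a reasonable, unvalidated match. Inject a nonreactive rhodamine conjugate, wait three hours or more, and verify that its spindle-to-cytoplasm ratio rises from low to about one. Normalise each channel to its early whole-embryo intensity. Once PEG levels off, take it as the passive estimate, and protein divided by PEG as the estimated enrichment.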